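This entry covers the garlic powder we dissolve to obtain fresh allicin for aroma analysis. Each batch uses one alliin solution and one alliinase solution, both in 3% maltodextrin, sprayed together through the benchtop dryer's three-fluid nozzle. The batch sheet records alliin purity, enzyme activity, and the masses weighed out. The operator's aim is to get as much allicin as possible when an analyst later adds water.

Allicin yield depends more on preventing reaction during drying than on sheltering alliinase, which tolerates mild drying in maltodextrin.

1. Connect alliin to the inner port, because small molecules probably migrate toward the wet core anyway.
2. Connect alliinase to the outer port, because the surface solidifies first. Enzyme in the core stays active longer and can waste over a fifth of the yield.
3. Assay allicin an hour after dissolving, alongside an equivalent blend of separately dried powders. This layout has had limited testing, so confirm that the two agree.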